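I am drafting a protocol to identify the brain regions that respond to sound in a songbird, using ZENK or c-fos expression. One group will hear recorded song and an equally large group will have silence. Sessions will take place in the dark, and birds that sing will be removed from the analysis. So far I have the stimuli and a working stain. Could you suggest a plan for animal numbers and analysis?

Build the design around how many birds will sit still. Darkness does not stop playback from provoking movement, which induces these genes in areas beside the song nuclei and elsewhere. Removing singers alone can therefore leave an inflated auditory map.

1. Run a pilot with infrared cameras to find p, the proportion remaining awake, silent and still. For n usable birds, request about n/p. In zebra finches, half or more may move, so six listeners could take twelve or more birds. That rate is poorly established, and your pilot should determine how much larger the playback group is.

2. Film both groups from an hour before the session to its end. Have a blinded observer count hops, steps and wing movements.

3. Write the inclusion rule into the protocol, because counts that go unused protect nothing. With no validated threshold available, derive yours from resting controls before anyone sees tissue. Admit only awake, nonsinging birds below it. Apply it to controls too, whose own rustling can activate auditory areas. State how many were excluded, as you may be selecting less responsive animals.

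4. Process movers as their own group, and add birds moving without playback if you can.

5. Use serial sections to measure song nuclei, their auditory borders and nearby movement areas individually.

6. Graph each region's expression against movement, and try log(expression) = a + b × log(1 + movements) + c × playback to allow for saturation. This distinguishes the two influences only when the groups' movement ranges overlap.

7. Return to the video whenever a still bird shows induction in the anterior striatum or cerebellum, particularly lobule VI.

A region is hearing-responsive if still listeners exceed still controls, even if movement also activates it. Induction found only in movers could reflect motor commands or bodily feedback. Should your question become the whole response to song, behavior included, keep the movers in.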